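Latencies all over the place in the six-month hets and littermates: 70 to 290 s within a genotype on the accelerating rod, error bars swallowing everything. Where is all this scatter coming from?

My best bet is that your latencies mix real falls with jumping and clinging, on top of uneven learning. Plot each mouse's trials in order: big swings within a mouse suggest procedure, while consistently good or bad mice suggest weight, sex or background.

- Inconsistent endpoints inflate both tails. Watch for high scorers riding around and low scorers turning or jumping. Flag jumps, note the time of the first full passive rotation and count rotations. Keep timing until the fall or cutoff, since the genotypes may differ in holding on.
- Training is incomplete if scores are still climbing. Give three days of three trials, 15 minutes apart, at 4 to 40 rpm over 300 s.
- Weight and sex matter by six months, with heavier mice falling sooner. Plot latency against weight by sex, and include both in the model.
- Testing conditions show up when you sort by lane, handler or day. Use one blinded handler, a fixed hour, a dry rod and 30 minutes of acclimation.
- Mixed background is worth suspecting if scores cluster by litter. Include litter as a random effect.

Compare each mouse's mean from the final day, then split it into walking time (to the first rotation, or the trial's end if none) and remaining time. Shorter walking fits poor coordination, while a gap only afterward suggests grip or motivation. An SD around 20 to 30 percent of the mean latency is ordinary, and at 25 percent you need about 25 mice per genotype to detect a 20 percent difference. If the groups still overlap, try foot slips on a narrow beam, which often reveal subtler deficits.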